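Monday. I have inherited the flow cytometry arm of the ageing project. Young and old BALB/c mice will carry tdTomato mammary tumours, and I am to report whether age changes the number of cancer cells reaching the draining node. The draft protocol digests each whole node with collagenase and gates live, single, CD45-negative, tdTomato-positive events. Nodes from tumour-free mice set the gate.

I should keep these nodes intact for sectioning, stain CD21/35 and IgD, and throw out red signal that follows the follicular networks. These mice are immunocompetent, so follicular dendritic cells can become coated with tdTomato without any metastasis. Being CD45-negative, they could land squarely in our gate, and tumour-free controls have no reporter to expose that.

I will count whole, nucleated, red-filled tumour cells and harvest both ages at the same primary size. The evidence is narrow, so I will also check nodes draining a poorly metastatic labelled line.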